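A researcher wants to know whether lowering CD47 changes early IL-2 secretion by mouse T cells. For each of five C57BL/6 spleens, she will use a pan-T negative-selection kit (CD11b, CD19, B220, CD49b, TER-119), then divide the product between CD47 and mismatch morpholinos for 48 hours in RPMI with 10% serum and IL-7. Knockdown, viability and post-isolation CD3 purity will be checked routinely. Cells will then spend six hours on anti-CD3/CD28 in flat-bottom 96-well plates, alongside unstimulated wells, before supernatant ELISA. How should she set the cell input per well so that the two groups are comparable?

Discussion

The ELISA reports IL-2 concentration, which depends on how many live T cells enter the well, how many are stimulated, how much each secretes and how much remains at six hours. The input should be set so that a difference reflects how the cells respond.

The first question is whether a counted cell is a T cell. Spleen preparations can carry red cells and myeloid cells, and macrophages might preferentially engulf cells with less CD47. Here, however, TER-119 and CD11b depletion removes both, CD3 purity is checked, and each product is divided only after isolation. Any small residue starts out shared between the arms, so further sorting would add little.

Next comes the 48-hour culture. IL-7 supports survival with little division over this period, but the two morpholinos could still leave different numbers alive. Equal numbers at the split therefore need not be equal at stimulation. Counting live cells at the end, during the viability check already planned, takes care of this, while resuspension in fresh medium removes anything secreted beforehand.

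Secretion could also stop scaling with input if cells competed for the coated surface. A flat well offers about 0.32 square centimetres, and 200,000 resting T cells, each roughly seven micrometres across, cover only about a quarter of it. Consumption of IL-2 could likewise compress a difference, but at six hours CD25 is only beginning to rise on conventional cells, and regulatory cells are a minority. Neither effect is likely to distort the comparison, and the cells will not yet have divided.

She should count each culture after the 48 hours and plate 200,000 viable cells in 200 microlitres of fresh medium per well, identically for both morpholinos and for unstimulated wells. IL-2 concentrations read from the standard curve can then be compared directly as five pairs, one per spleen. This ordinary approach is very likely to give comparable groups, and it needs no additional normalisation.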